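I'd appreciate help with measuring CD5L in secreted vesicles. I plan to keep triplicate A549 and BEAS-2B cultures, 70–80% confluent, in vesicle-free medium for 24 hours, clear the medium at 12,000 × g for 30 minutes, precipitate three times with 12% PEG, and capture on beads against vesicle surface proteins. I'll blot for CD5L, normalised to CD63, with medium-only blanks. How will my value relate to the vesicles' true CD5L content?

Your value should be a reasonable relative measure of the CD5L associated with the vesicles you capture. It will be expressed per unit of CD63, so it gives comparative enrichment and not a number of molecules per vesicle.

Material from dead cells could, in principle, make intracellular CD5L look like cargo. To change your result, however, it would have to be plentiful and survive every purification step. Cultures at 70–80% confluence should lose few cells in 24 hours, and 30 minutes at 12,000 × g removes cells, apoptotic bodies and most large fragments. PEG is unselective and will bring down some remaining protein and small debris, but the beads then select for vesicle surface proteins, allowing most of that material to be washed away. A few small membrane fragments may carry the same markers, but they should contribute little beside a day's secretion from healthy cells. Debris is therefore unlikely to distort the comparison.

The same capture and washing separate the vesicles from freely secreted CD5L, and your medium-only blanks will reveal any signal contributed by the medium or capture reagents. The blot will count CD5L inside the vesicles together with any firmly attached to their surface.

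Losses during precipitation and capture will reduce both bands, so dividing by CD63 largely corrects for differences in recovery and loading. Keep both signals within the linear range, subtract background, and calculate a ratio for each culture, with the two lines on the same blot. Report the mean and spread of the triplicates, with A549 expressed relative to BEAS-2B. A twofold higher ratio would mean that the captured A549 vesicles carry about twice as much CD5L per unit of CD63.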